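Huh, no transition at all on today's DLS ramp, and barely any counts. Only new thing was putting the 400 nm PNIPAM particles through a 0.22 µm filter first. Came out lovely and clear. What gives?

Your particles are almost certainly in the filter. At 400 nm they're nearly twice the pore size, and although soft microgels sometimes squeeze through, a clear filtrate with barely any counts says yours didn't.

Go back to the unfiltered stock and dilute it to faintly opalescent with water or buffer that you've passed through the 0.22 µm filter. Rinse the cuvette with the same liquid. Take one reading at 25 °C and another after ten minutes at 40 °C before committing to a full ramp. If the counts and shrinkage return, that settles it. If the unfiltered sample also gives few counts, check the attenuator, fill height and cuvette position, then run a latex standard.

If dust was the reason for filtering, try a 1.2 µm or larger low-binding membrane, prewetted, at room temperature, since the particles get stickier when warm. Compare size and count rate before and after at the same attenuator setting to check for losses. Alternatively, spin for a couple of minutes at about 1,000 g and sample from the top.

If that was your only sample and you still have the filter, gently backflushing with cold water may recover some.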